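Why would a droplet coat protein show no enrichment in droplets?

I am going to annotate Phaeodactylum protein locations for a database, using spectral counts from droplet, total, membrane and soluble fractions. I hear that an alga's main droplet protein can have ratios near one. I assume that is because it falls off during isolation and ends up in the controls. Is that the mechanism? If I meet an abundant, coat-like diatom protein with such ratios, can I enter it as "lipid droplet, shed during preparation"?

The effect is real. In Lobosphaera incisa, the major droplet protein is abundant in the droplet fraction and essentially unenriched, while other droplet proteins are clearly enriched. Its fusion nevertheless goes to droplets in tobacco pollen tubes.

Shedding is only one possibility. Shed protein or residual droplets could raise its share of the controls while contaminants lower its share of the droplet fraction. It is also possible that much of the protein ordinarily resides elsewhere in the cell. The ratios cannot distinguish these accounts, and one green algal protein does not tell you what a diatom's will do.

Look at your other markers first. If expected droplet proteins are enriched and chloroplast and cytosolic ones depleted, use the dataset and take no threshold from the flat protein. If nothing separates, you need a new isolation.

Then let any reproducibly detected protein in the top 10% by length-normalized counts qualify for testing, particularly a coat-like one. Enter yours as a droplet candidate, leave out "shed", and upgrade it when a fluorescent fusion localizes to stained droplets, preferably in Phaeodactylum itself.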